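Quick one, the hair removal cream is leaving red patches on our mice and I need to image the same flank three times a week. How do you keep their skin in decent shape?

Shorten the contact time and use the cream less often. Red patches are usually a mild chemical burn, and once a week is often enough even when you image three times.

Clip the fur first, then apply a sensitive-skin, fragrance-free cream for about 30 seconds, moving it gently with a cotton swab. Wipe a test spot and remove the rest as soon as the hair lifts, aiming to stay under a minute. Rinse two or three times with warm water on soft gauze, because residue keeps burning. Pat dry, skip alcohol wipes, and apply a little plain petrolatum or unscented moisturizer.

Do this the day before the first scan so that any redness can settle. At later sessions, treat only the spots with regrowth, and wash off the coupling gel afterward. Keep cream off skin that is already red, and ask your vet staff to look at anything raw, scabbed or still inflamed after a couple of days.

If they still react, use a fine trimmer alone and work the gel into the stubble to clear bubbles. For future cohorts, albino or hairless mice make life easier if the model allows. In C57BL/6 mice, depilation can trigger new hair growth that darkens the skin and interferes with optical imaging.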